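In cultured human U2OS cells, inducible tethers between the endoplasmic reticulum and plasma membrane make contacts that form faster, grow larger and dissolve more slowly when built with longer rigid spacers. More contact area also remains at the end of recovery recordings. This holds whether light (iLID/SspB) or abscisic acid joins the tether's halves, with more remaining after light. Assuming that the same switch guarantees the same recovery therefore gives the wrong timing.

One possible explanation is that longer spacers engage more tethers over a larger area. Alternatively, longer constructs may be more abundant at the membranes, since higher expression alone enlarges contacts in HEK293T cells.

The trend covers zero, four and nine helical repeats on each half, giving estimated gaps of roughly 9, 15 and 23 nm. When reversibility matters most, omit the spacer. Recovery is then fastest and most complete, though half-times are still several minutes after dim light and about an hour after drug washout. When the contact proteins STIM1 or Kv2.1 must enter, use nine repeats and accept slower recovery. Both then overlap extensively with the contacts, whereas shorter spacers partly or largely exclude them. STIM1 enters only after calcium stores are depleted.

With these tethers and cells, you can ignore spacer length when asking only whether contacts form, roughly how many form, or whether they overlap the marker MAPPER. The kinetic trend isn't established for other cells, anchors, switches or organelles, or for flexible or still longer spacers. In those cases, or before sharing a recovery protocol between constructs, run this check.

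1. Record each cell's membrane fluorescence before stimulation. Image your shortest and longest tethers through one identical on-off cycle. Follow recovery with non-activating wavelengths for at least five half-times of the slower construct.
2. Measure contact area fraction, A. One workable recipe is to segment the plasma membrane channel with top-hat filtering, Otsu thresholding and morphological refinement.
3. Fit recovery with a free plateau P, using A(t) = P + (A_peak − P)exp(−kt). Calculate half-times, ln2/k, and residual fractions, (P − A₀)/(A_peak − A₀), where A₀ is baseline. The fraction matters because a higher peak alone can leave a higher plateau.
4. Compare constructs across all cells, then among cells with similar starting fluorescence.

If the constructs differ at matched expression, calibrate rest times for each, confirm return to baseline before restimulating, and use the best-recovering one that admits your protein. If matching removes the difference, control expression. If there is no difference either way, use one recovery protocol and choose the spacer by protein access.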